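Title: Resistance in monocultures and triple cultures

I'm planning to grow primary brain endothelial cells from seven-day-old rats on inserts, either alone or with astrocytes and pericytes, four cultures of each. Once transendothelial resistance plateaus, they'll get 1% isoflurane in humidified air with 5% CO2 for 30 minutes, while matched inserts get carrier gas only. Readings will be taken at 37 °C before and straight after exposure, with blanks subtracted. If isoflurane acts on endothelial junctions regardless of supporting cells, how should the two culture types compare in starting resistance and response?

Your two culture types will differ before any gas reaches them, because astrocytes and pericytes induce tighter endothelial junctions. They also add a little resistance of their own, which a cell-free blank won't remove, but they form no tight barrier, so that contribution is usually minor. Handling, temperature and pH shifts should be shared by your carrier-gas controls and largely cancel.

The baseline difference won't cancel so neatly. Leak pathways add as conductances, so the same new leak costs a tight monolayer more resistance. For illustration, adding 1 mS/cm² takes 100 Ω·cm² to 91, but takes 300 to 231. This affects the size of the response without changing its direction, so a larger drop in triple cultures wouldn't by itself implicate the supporting cells.

Cell injury could also lower resistance, and even a small loss of cells would show. However, 1% isoflurane gives roughly 0.2–0.3 mM in medium at equilibrium, an ordinary anaesthetic concentration. Toxicity generally takes higher concentrations or hours of exposure, and the vulnerability of seven-day-old rat brain chiefly concerns neurons and oligodendrocytes. Endothelial death within 30 minutes is therefore an unlikely explanation.

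You should expect the triple cultures to start higher and, if isoflurane loosens junctions directly, both types to fall relative to their own carrier-gas controls. The percentage falls may be broadly comparable but needn't match, and the triple cultures will probably lose more in absolute terms. A clear fall in the monocultures is what shows that supporting cells aren't required.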